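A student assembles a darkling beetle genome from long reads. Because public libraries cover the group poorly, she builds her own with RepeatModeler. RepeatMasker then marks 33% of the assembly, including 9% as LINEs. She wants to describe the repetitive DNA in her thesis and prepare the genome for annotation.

How do such figures arise? They come from searches for interspersed elements and short tandem units, so long satellite arrays can go largely uncounted.

What should she add? She should hardmask interspersed repeats in a copy, run Tandem Repeats Finder on it, and merge the hits with RepeatMasker's. That union, divided by assembly length, is her total, and it also defines her softmask. Only running the search reveals whether the gain is large.

Is the LINE percentage settled? No, pipelines can disagree on classes despite similar interspersed totals. She should also run HiTE and quote ranges.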